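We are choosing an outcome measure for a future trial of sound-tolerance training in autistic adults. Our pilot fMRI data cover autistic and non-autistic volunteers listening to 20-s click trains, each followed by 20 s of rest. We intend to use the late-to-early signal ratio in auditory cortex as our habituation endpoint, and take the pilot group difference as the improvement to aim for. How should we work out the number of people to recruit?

The BOLD response to each click ends in an undershoot, and these accumulate, pulling down the late signal while mostly sparing the first peak. Your ratio can therefore separate groups whose habituation is identical, and you could size the trial around a difference that better habituation would not address. Validate the target first.

1. Convert the pilot curves to percent change from the last 4 s of rest, confirming that they have settled.
2. Take individual means at 4–6, 12–20 and 26–30 s from train onset. These are the transient, sustained and offset responses.
3. Estimate the group difference in each, with confidence intervals.
4. Re-estimate the sustained difference in subgroups matched on offset, supplemented by sustained ~ group + transient + offset.

If the gap holds with similar transients and offsets, let a cautious adjusted estimate and its residual variability inform recruitment. If it disappears, reconsider the endpoint, although adjustment may have hidden a real effect sharing the undershoot's cause. This reasoning has little direct testing, so check whether simulated click trains differing only in undershoot resemble your pilot curves.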